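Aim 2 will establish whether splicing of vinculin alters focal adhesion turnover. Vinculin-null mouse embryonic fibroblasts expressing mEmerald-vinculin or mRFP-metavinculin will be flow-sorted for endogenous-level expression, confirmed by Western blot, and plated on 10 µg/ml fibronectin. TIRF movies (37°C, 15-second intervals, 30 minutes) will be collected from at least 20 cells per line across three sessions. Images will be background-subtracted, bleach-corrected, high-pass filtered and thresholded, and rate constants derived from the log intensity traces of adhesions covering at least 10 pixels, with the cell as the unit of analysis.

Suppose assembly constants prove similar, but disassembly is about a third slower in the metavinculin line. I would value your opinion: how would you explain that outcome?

Each isoform carries a different fluorophore, so the first question is whether mEmerald versus mRFP could account for the slower disassembly. I think that is unlikely. A rate constant is the slope of log intensity against time, so a constant brightness factor drops out after background subtraction. Brightness can affect which faint adhesions pass the threshold, but the size cutoff limits the contribution of marginal objects.

Bleaching is corrected, and any residual error would push the two constants in opposite directions: uncorrected fading makes disassembly look faster and assembly slower. That fits poorly with a change in disassembly alone. Moreover, mRFP is not especially photostable, and undercorrecting it would tend to mask the reported slowing. Both tags are monomeric and of similar size, and expression is matched in a null background, leaving little reason to expect one tag to stabilise adhesions by this much.

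I would therefore interpret the outcome as an isoform effect: adhesions containing metavinculin form at a normal rate but come apart more slowly. A rate constant one third lower corresponds to a disassembly half-time about 1.5 times as long. The two isoforms share the talin-binding head, consistent with similar assembly, whereas metavinculin's 68-residue tail insert alters how it engages and organises actin filaments. Altered actin linkage or force transmission during adhesion release is thus a plausible mechanism, although these movies would establish only the kinetic difference.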